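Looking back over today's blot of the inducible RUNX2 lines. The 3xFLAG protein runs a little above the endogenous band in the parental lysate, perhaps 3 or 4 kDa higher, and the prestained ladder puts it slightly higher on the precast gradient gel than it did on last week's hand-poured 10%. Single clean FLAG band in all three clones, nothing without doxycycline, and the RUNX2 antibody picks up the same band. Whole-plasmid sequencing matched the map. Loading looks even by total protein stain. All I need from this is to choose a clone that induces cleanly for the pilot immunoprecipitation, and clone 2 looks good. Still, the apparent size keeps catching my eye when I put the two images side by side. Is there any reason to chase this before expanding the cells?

No, go ahead and expand clone 2. A 3xFLAG tag adds about 3 kDa, slightly more with a linker, so the band is where it should be. Prestained markers also migrate differently in different gel and buffer systems, which accounts for the small shift between images. The comparison that counts is with endogenous RUNX2 on the same gel, and your sequencing, doxycycline dependence and two antibodies settle the identity.

For the pilot, I'd do the following:

- Freeze a few early vials of clone 2 and a backup clone, since inducible lines can silence with passage.
- Keep the induction conditions that just worked, and start with one or two 15 cm dishes per condition. Include uninduced cells as the negative control.
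- Use a nuclear extract or add Benzonase during lysis, because RUNX2 can stay in the chromatin pellet. About 20 µl of anti-FLAG beads per 1 mg of protein, for two to four hours at 4°C, is a reasonable start.
- Elute with 3xFLAG peptide at about 150 µg/ml, because RUNX2 runs close to the antibody heavy chain that boiling releases.

Save input and unbound samples to judge recovery. Blotting for CBFβ will show whether the pulldown preserves a known partner.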